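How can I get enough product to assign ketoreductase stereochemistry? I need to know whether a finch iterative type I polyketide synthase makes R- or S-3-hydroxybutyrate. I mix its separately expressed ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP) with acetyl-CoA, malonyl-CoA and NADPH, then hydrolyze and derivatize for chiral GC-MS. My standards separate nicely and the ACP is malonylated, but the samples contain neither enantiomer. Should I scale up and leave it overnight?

First run *E. coli* holo-ACP and your finch ACP in parallel, each at 100 µM holo-protein, with no-ketosynthase controls. Excised carriers can load normally yet give no product with their own active ketosynthase, however long you wait. A naturally free-standing carrier can rescue this, although that is known from only one bird enzyme. Verify ketosynthase priming and loading of both carriers. If neither works, check reduction of each acetoacetyl-ACP, suspect the ketosynthase fragment too, and try the intact synthase. Report which carrier your stereochemical assignment came from.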